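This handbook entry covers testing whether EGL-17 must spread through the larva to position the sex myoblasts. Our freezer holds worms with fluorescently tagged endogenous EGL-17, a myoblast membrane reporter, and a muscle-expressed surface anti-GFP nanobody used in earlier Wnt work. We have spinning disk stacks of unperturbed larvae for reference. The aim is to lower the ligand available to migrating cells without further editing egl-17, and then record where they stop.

A quick cross to the nanobody line could give normal positions and the false conclusion that dispersal is unnecessary. Morphotrap can leave EGL-17::YPET uncaptured even though the tag is compatible. Use the receptor as the sink instead.

1. Choose EGL-15(5A), because EGL-17 requires this isoform. The 5B isoform serves LET-756.
2. Build Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. Body wall muscle is nearby and normally accumulates no ligand, and the separately translated marker outlines it.
3. Insert one copy at a safe harbour with Cas9 and a self-excising cassette. Cross in the tagged ligand and Phlh-8>2x mTurquoise2::PH, which supplies myoblast outlines.
4. Confirm capture by spinning disk before interpreting any phenotype. This is the decisive check. Ligand should appear on muscles near source cells only when the sink is present. Subtract a background channel, excited at 445 nm and collected near 642 nm, to remove gut autofluorescence. Capture is established with mNeonGreen, so verify other tags.
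5. Inspect the muscles, because an intact receptor might signal or bind other ligands.
6. Score both myoblasts after migration should have ended, staging by gonad or vulva. Normal cells centre over the uterine cells and P6.p. Expect about half to be misplaced, usually posteriorly and occasionally dorsoventrally, since depletion is partial and little ligand can suffice.
7. Measure depletion only in correctly positioned cells of both genotypes, because distance from the source confounds uptake. Quantify ligand inside each outline in a z-projection, ideally with a photon-counting camera. Compare matched stages by Mann–Whitney test, expecting reductions at both the one-cell and eight-cell stages.

Assess adult muscle patterning separately, as these expectations apply to larvae. A bystander sink is unsuitable for ligands delivered only through contacts. If editing becomes acceptable and you want to abolish dispersal, tether EGL-17 to the membrane, which gives fully penetrant defects.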